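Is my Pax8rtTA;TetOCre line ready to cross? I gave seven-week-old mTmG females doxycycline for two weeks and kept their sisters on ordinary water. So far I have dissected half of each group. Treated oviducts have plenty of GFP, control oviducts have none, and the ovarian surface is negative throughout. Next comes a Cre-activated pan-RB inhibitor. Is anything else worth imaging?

Most people would add uterus and kidney because they express Pax8, but you also need to look where your mutation could hurt. This line can recombine in thymic epithelium without doxycycline despite clean oviducts, and pan-RB inhibition there can cause lethal enlargement. Reports are scarce, so check your remaining mice, especially the untreated sisters. Stain thymus sections for keratin and score GFP among epithelial cells only. If you find labeling, pilot the inhibitor cross with and without doxycycline, tracking breathing and checking thymic weight and histology against Cre-negative littermates.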